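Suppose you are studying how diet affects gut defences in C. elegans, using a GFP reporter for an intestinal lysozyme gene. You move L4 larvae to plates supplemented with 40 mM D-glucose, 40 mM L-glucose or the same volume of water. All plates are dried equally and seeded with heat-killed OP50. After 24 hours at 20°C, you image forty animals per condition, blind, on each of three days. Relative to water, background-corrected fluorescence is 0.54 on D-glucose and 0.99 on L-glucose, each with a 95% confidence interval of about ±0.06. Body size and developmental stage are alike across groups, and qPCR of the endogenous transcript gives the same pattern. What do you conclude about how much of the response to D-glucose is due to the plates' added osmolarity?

Glucose does not dissociate, so 40 mM adds about 40 milliosmoles per litre. Ordinary worm agar already contains roughly 150 to 200, making this a rise of a fifth to a quarter. That is modest, but a worm might notice it, so we need the control to decide.

L-glucose adds the same osmotic load while being essentially unavailable as fuel. D-glucose lowers fluorescence by 0.46, whereas L-glucose lowers it by 0.01. The interval for L-glucose runs from about 0.93 to 1.05, so the largest fall it comfortably allows is 0.07. Dividing by 0.46 gives a best estimate of two percent of the response, with an upper limit near fifteen percent.

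Do the two loads stay matched for a day? A 10 mL plate holds about 72 mg of sugar. Live bacteria could consume some of the D-glucose and turn it into acids, but these are heat-killed. Even a few hundred worms weigh only around a milligram altogether, far too little to make much difference to that reservoir. Equal drying removes the other obvious source of a mismatch.

The sugars may behave differently inside the animal, since D-glucose is readily absorbed. But the poorly absorbed sugar should sustain at least as much osmotic pull across the gut wall, so this would hardly make L-glucose too gentle a control. If absorbed D-glucose is converted into internal solutes such as glycerol, that is a consequence of its metabolism, separate from the osmolarity of the plate.

Nor is the measurement likely to be misleading. Similar size and stage argue against dimming through delayed growth, and blind imaging over three days limits observer bias and the influence of one odd batch. The matching endogenous transcript makes a peculiarity of GFP an unlikely explanation.

I conclude that the added osmolarity accounts for little or none of the response, and at most about a seventh on these data. I am confident in that reading at this dose and duration, and see no need for another osmotic control. The reduction depends on the D form, although whether it acts through sensing, uptake or metabolism remains open.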